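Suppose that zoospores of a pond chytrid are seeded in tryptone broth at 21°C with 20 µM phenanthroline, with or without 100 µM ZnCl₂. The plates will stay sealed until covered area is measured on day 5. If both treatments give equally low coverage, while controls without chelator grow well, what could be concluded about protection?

The assay detects one event, survival, through a later one, enlargement. Such indirect tests give false negatives whenever the two come apart. A nuclease can cut a yeast chromosome efficiently yet fail a killing assay, because cells survive losing a dispensable tip.

Here zinc may keep spores alive without letting them develop. They would cover about as little area as dead spores, so the result would show only that zinc failed to support growth during exposure.

To judge protection, follow the day 5 images by changing every well into 1 mL of medium without chelator or added metal. Check that spores remain, and image again on day 9. An advantage over identically treated chelator-only wells then means that zinc preserved the capacity to recover. If both regrow equally, raise the chelator dose, and if neither does, lower it.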